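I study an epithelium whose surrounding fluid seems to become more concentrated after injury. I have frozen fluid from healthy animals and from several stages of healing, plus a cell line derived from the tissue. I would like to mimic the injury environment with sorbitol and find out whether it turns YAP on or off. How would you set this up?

Take those fluids to an osmometer first. Injured minus healthy osmolality, in mOsm/kg, gives the approximate sorbitol addition in mM for each stage.

That number can decide your answer. Conventional doses of 0.2 M upward increase inhibitory YAP phosphorylation, whereas about 0.1 M decreases it and induces target genes. Mouse colon healing after dextran sulfate sodium, for instance, gains only about 100 mOsm/kg, so conventional doses model the wrong response for it.

Treat cells at your calculated dose for 20 minutes, alongside controls given an equal volume of medium. Measure phospho-S127 and phospho-S381 over total YAP, and assay CTGF and CYR61 transcripts in parallel wells. Do not increase the dose to improve a weak signal.

The mild response has limited support and labs disagree, so test 0, 0.05, 0.1, 0.2 and 0.4 M in your line at fixed density and time, then vary time separately. If phosphorylation falls, check that OXSR1 knockout removes both the fall and the gene induction, while NLK knockdown preserves the fall.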